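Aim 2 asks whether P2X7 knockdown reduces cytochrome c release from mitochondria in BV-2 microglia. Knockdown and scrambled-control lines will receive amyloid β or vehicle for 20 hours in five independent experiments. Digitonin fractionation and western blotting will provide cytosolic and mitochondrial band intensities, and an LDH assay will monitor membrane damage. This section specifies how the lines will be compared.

The primary endpoint will be mitochondrial loss, L = 100 × (1 − m_amyloid/m_vehicle), calculated within each line and experiment. Here m is mitochondrial cytochrome c divided by VDAC, whose stability under treatment will be verified. We will report L(scrambled) − L(knockdown) in percentage points, with a 95% confidence interval across experiments.

Cytosolic signal will be descriptive only. Released cytochrome c appears to be loaded into microvesicles in a P2X7-dependent manner, which could preferentially drain the control line's cytosol and shrink or invert the difference.

Because support for this export is limited, we will measure it in every well, whatever the LDH result. Medium will be cleared at 800 × g for 10 minutes at 4°C, with recovered cells joining the harvest. Vesicles will be pelleted at 10,000 × g for 30 minutes, lysed, spiked with 1 µg of carbonic anhydrase as a loading standard, and probed for cytochrome c and mitochondrial contamination.

If cytosolic and vesicular gains fall short of mitochondrial loss at equal cell equivalents, we will assay the remaining medium and report L as net depletion.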